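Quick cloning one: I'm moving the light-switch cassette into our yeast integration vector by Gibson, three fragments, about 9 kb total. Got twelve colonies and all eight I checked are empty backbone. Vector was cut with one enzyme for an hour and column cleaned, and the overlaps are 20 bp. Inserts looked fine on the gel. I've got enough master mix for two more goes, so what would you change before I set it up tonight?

I'd change the vector prep. Empty colonies most likely come from uncut or reclosed backbone, and a column removes neither. Digest 1 to 2 µg for two to three hours, with a second enzyme if your overlaps allow it, then dephosphorylate and gel purify. If you have suitable primers, amplifying the backbone from about 1 ng, followed by DpnI and cleanup, is even better.

Before using any mix, check on the map that each 20 bp overlap matches its neighbour, particularly at the cut vector ends. That length is normally enough for three fragments, unless it is very AT-rich or repetitive.

Use 50 to 100 ng of vector with a twofold molar excess of each cleaned insert, and incubate for an hour at 50°C. Transform 2 µl into highly competent cells and plate everything. Half-volume reactions will stretch your mix to four attempts.

Also transform the same amount of cut vector without mix. Colonies there point to surviving uncut plasmid, while both plates being bare points to assembly or the cells, which a little intact plasmid will test.

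Screen your remaining four colonies too. If tonight fails, extend the overlaps to 30 to 40 bp or fuse the inserts by overlap PCR before using the last of the mix.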